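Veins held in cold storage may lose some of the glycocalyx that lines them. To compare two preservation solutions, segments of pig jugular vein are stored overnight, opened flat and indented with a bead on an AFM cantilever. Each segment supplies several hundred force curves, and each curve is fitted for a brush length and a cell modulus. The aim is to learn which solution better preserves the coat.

Sort the curves before averaging. Excised endothelium has covered and bare patches, and the brush model misreads a bare cell's stiffening with depth as a short brush on a stiff cell. Pooling therefore disguises lost coverage as thinning.

Fit a two-component Gaussian mixture to log length and log modulus, using the modulus fitted near maximum load. The long, soft cluster is covered. For each animal and solution, report the covered fraction and, separately, the geometric mean length of covered sites alone. Because two clusters are always returned, confirm that mapped labels form patches.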